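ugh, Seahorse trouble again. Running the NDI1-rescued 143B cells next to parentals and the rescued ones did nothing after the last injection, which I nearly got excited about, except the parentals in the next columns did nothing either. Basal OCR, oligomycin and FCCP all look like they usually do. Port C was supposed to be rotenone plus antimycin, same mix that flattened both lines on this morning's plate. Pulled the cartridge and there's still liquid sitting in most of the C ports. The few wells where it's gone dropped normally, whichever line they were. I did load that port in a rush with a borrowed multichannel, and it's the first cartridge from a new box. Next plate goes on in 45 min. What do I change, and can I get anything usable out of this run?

Port C almost certainly didn't inject. The wells where it emptied responded normally, so your mix is fine and this isn't an NDI1 effect. My bet is the loading, with low volumes or trapped air letting the pressure pulse escape. A bad cartridge is less likely, as is an instrument fault after this morning's good run.

Use your own pipette and usual tips for the next plate. Dispense in one smooth stroke without blowing out, and fill every C port equally, including background and unused wells (typically 25 µL on a 96-well instrument or 75 µL on a 24). Check the levels by eye and don't tap the cartridge. Only switch boxes if you have a cartridge already hydrated.

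Meanwhile, photograph the failed cartridge to record which ports emptied. If time allows, clear its C ports, reload carefully with dyed water and run a quick injection into a spare plate. If they empty, go ahead. If not, move rotenone/antimycin to D and update the protocol. Repeated C failures across lots would warrant a call to Agilent.

You can still use ATP-linked respiration (basal minus oligomycin), absolute spare capacity (FCCP minus basal) and ECAR before the last injection. Corrected basal, maximal respiration and proton leak need non-mitochondrial OCR, so estimate that for each line from the wells that fired and treat those values as provisional.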